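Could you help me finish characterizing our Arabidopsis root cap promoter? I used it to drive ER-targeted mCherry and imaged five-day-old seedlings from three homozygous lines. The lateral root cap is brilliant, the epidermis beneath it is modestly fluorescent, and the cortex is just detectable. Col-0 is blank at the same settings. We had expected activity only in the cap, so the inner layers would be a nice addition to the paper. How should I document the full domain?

Fluorescence shows where a protein ends up, which may differ from where it was made. ER-mCherry constructs can produce a free fraction small enough to cross plasmodesmata. Your three lines would share that behavior, and Col-0 tests only autofluorescence. I would proceed this way.

1. Focus on epidermal and cortical nuclei at high magnification, using thin sections and letting the cap saturate.
2. Score each layer. This is the decisive step, because ER signal forms a network and outlines a dark nucleus, whereas free mCherry fills both nucleus and cytoplasm. Haze running across walls suggests spillover.
3. Check whether any free signal weakens with distance from the cap, which would point to movement.
4. Claim expression only where the ER pattern is clear. The epidermis and lateral cap share initials, so consider inherited protein too. Describe cells with only free signal as likely recipients, leaving weak expression open.
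5. Confirm the boundary with RNA in situ hybridization or ER-targeted YFP at comparable sensitivity.

The source of the free protein is untested, so do not count on deleting an internal start codon to fix it.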